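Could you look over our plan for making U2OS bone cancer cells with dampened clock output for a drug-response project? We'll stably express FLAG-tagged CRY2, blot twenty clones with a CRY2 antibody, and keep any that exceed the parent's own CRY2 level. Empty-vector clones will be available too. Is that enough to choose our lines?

Your host already makes this feedback repressor. With its relative CRY1, a stable line can repress targets despite below-parental total protein. That isn't established for CRY2, so check before discarding clones.

Measure total CRY2 and DBP mRNA in several FLAG-positive and empty-vector clones grown alike. If DBP falls only with extra protein, keep your cutoff. If controls vary as much as transfectants, try pools or inducible expression. If DBP falls reproducibly without extra protein, or you cannot check, drop the cutoff and first try advancing every tagged clone, keeping the most consistent repressors.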